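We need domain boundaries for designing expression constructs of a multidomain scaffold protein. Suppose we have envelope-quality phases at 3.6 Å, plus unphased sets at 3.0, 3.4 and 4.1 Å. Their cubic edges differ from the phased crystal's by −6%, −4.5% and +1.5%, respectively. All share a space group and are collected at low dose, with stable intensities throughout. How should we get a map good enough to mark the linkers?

Radiation damage would be many people's first concern, but low doses and stable intensities make it an unlikely obstacle.

The awkward feature is that your samples get more informative as they get less like the reference. Combining samples presumes a shared structure, and any portion that has shifted tends to wash out. In your two contracted crystals, domains may have reoriented, which is probably why such partners can defeat single-operator averaging. A smeared domain could pass for a floppy linker, and you might cut straight through it.

Rank the partners by cell difference, and begin cross-crystal averaging with the 4.1 Å set. Use a density-modified map, a mask enclosing provisional helices, and an operator refined from near identity. Dock homologues roughly to identify the domains. For residue-level boundaries, use each domain's improved density as a separate molecular-replacement model in the 3.0 Å set, phase from the joint solution, and choose your cuts after building and checking Rfree.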